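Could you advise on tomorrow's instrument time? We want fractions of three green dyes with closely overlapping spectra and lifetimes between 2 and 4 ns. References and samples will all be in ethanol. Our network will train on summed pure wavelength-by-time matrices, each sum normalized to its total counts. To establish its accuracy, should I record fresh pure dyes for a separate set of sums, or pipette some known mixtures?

Most people would ask about solvent effects on lifetime, but you have matched the solvent throughout. I'm more concerned that fresh sums inherit the premise of the old ones, and checks with a common weakness tend to agree regardless of the truth. Fly geneticists meet this when two ways of disabling a gene both sicken flies although inherited null mutants are healthy, possibly because separate artifacts give the same crude symptom.

Your equivalent of the null mutant is a real mixture. Normalizing to total counts keeps small spectral differences, which the network will probably use and real solutions may not reproduce. More sums would flatter it even if it were missing a dye altogether.

So pipette the mixtures, including some with each dye near 10%. Also train a second version: sum the references, remove channels where fitted lifetimes scatter widely between replicates, and divide each surviving decay by its peak. Process the mixtures to match. That version should transfer better, but support is limited, so let the mixtures decide.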